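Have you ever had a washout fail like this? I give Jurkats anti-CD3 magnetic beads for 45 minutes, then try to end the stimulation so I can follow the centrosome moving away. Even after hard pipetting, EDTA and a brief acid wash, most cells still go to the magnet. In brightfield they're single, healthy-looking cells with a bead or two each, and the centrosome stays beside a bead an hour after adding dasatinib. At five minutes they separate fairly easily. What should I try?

My best bet is that by 45 minutes your Jurkats have engulfed the beads, or wrapped them too deeply to let go. That fits the easy separation at five minutes and the resistance to EDTA and acid. The centrosome could then stay beside the bead without ongoing signaling, so this needn't mean the dasatinib failed.

Check with an inside/outside stain at 5, 15 and 45 minutes. Stain live cells on ice for 20 to 30 minutes with a fluorescent secondary against the bead antibody, then wash, fix, permeabilize and repeat in another color. Exposed beads take both colors, partly wrapped ones show a cap of the first, and enclosed ones take only the second. Include free beads with and without stain, since magnetic beads autofluoresce. A confocal stack with a membrane marker will help confirm it.

If they're inside, harsher washing won't help, so I'd switch to a surface they can't swallow. Coat glass with 10 µg/ml anti-CD3, stimulate for 15 minutes (or 45 if the duration matters), then add 100 nM dasatinib and keep it present. Follow centrosome height above the glass with stacks every five minutes for an hour, alongside a DMSO control. Record cell height too, because rounding up can look like centrosome withdrawal.

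If you need beads, use the longest pulse that still allows separation, provided the cells have polarized by then. You could also try 10 to 20 µm ones, but repeat the stain, since size alone may not prevent uptake or deep wrapping. Removing the bead also removes your positional landmark, which is another reason to favor glass.

If the beads turn out to be exposed, tight adhesion with continued signaling is the next candidate. Check that phospho-ZAP70 or phospho-ERK falls within about ten minutes of dasatinib, and try fresh drug if it doesn't. If signaling stops but the centrosome stays, it may simply need a new cue to leave, such as ICAM-1 with CXCL12 to encourage migration.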